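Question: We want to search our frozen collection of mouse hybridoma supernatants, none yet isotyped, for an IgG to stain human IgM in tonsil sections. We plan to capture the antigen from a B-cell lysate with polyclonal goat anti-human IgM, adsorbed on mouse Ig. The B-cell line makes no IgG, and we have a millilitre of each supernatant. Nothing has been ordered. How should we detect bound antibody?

Best answer: The usual worry would be human IgG from the lysate attracting the detector, but your line makes none. I would look instead at the family resemblance between your antigen and some of your samples. When a capture layer cannot tell two related molecules apart, it collects both, and a general-purpose detector then mistakes being caught for binding.

Your collection may well include mouse IgMs. The goat serum can hold these despite adsorption, probably because human and mouse μ chains share epitopes and the adsorbent is mainly IgG. Your shortlist would be inflated, and you would spend sections on antibodies that recognise nothing relevant.

With anti-mouse Ig alone, a strong signal may therefore just identify an IgM secretor. Order protein G-HRP as well, since it is blind to IgM, and buy the capture antibody as F(ab')2, since protein G binds the intact goat molecule. Run both detectors side by side, because anti-mouse Ig-HRP, adsorbed on human IgM, picks up weak IgGs that protein G can miss. Irrelevant mouse IgM should read at background with protein G, while a known IgG against human IgM stays positive. Isotype the hits, repeat them without lysate, and take the lysate-dependent IgGs forward.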